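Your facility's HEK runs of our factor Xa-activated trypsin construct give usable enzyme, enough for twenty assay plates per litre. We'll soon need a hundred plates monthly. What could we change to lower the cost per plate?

I'd first cut the enzyme used per plate, before paying for five litres a month. At 1 nM in 100 µL, a 96-well plate needs only about 0.25 µg of trypsin, so twenty plates per litre suggests a generous dose or little active enzyme recovered.

In order, I'd try these:

- Titrate the enzyme down and read for longer, keeping the lowest dose with linear rates and a Z-prime above 0.5. Moving from 100 µL to 20 µL in 384-well plates could alone cover the fivefold increase.
- Measure zymogen in the harvest and active trypsin in the final prep against a commercial standard. If activation is the weak step, run a factor Xa dose and time course, since too little wastes zymogen and long digests can allow autolysis.
- If the Xa site replaced trypsinogen's acidic propeptide, try restoring the whole propeptide just upstream of the site, since losing it can lower both expression and activity after cleavage. The gain with Xa is uncertain, so compare yield, activity per milligram and uncut background in small cultures. Skip this if your samples contain enterokinase, which can activate that version.
- Protect what you make by storing single-use aliquots at minus 80°C near pH 3, and assaying with calcium and 0.01% Tween 20.
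- If expression is low, compare feeds and harvest days in 30 mL cultures using PEI. One pooled quarterly run also saves purification and testing costs.

For demand lasting beyond about six months, a stable pool removes the recurring DNA and transfection expense. Pichia could be cheaper still, but needs development and revalidation. And if the assay only needs active trypsin, with no role for the Xa switch, buying it will almost certainly be cheapest.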